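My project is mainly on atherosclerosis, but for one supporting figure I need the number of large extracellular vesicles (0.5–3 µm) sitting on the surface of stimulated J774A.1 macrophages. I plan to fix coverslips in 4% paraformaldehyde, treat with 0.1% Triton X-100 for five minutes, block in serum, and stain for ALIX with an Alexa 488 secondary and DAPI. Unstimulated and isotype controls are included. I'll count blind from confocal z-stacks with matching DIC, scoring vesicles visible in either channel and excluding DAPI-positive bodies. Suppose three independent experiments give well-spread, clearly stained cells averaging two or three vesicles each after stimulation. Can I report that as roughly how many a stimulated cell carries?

We want the number of vesicles on a stimulated cell, and we are measuring the number left after fixation, detergent and washing, so let's see where those could differ.

We can start with the scoring. Vesicles of 0.5–3 µm are resolvable by confocal microscopy, z-stacks cover the top of the cell, and blinding deals with observer bias. The isotype control addresses nonspecific binding, including to Fc receptors, while DAPI excludes apoptotic bodies that contain DNA. Some vesicles will lack ALIX, but we can pick those up in DIC. For a rough count of what remains on the coverslip, we are in good shape.

Now we follow a vesicle through the protocol. Paraformaldehyde crosslinks proteins but leaves lipids largely unfixed, and Triton then extracts those lipids. A cell survives this because it has a dense, crosslinked interior anchored to the glass. A membrane sac with sparse contents and a small attachment may collapse or wash away. Well-spread, clearly stained cells therefore tell us little about vesicle survival.

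Would any of our controls reveal that loss? DIC is acquired after extraction, so a lost vesicle is missing from both channels. Unstimulated cells give us a baseline without measuring recovery, and three experiments would simply repeat the same loss. We could get two or three per cell whether we began with three or with twenty, and that uncertainty falls directly on the number we want to report.

So we shouldn't yet call this roughly what a cell carries, because the risk of a substantial undercount is real. We should take the count from DIC stacks of live stimulated and unstimulated cells, which also avoids fixation-induced blebs, then stain and revisit the same fields for ALIX. If the counts agree, we can use the three existing experiments too.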